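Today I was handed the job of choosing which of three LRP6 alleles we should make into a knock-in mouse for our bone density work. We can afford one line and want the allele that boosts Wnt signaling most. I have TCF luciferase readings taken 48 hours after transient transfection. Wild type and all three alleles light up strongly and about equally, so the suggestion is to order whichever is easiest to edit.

I cannot choose from this tie. After two days of overexpression, weaker receptors may have reached the same ceiling as stronger ones, masking even threefold differences. Before ordering, I will repeat the assay with lysis near 9 hours, despite the indirect pathway, or titrate upward in doublings from 6 ng with total DNA fixed. That hour is only a lightly supported starting point, so I need signals above control and still increasing. There I will confirm equal protein, divide each allele's induction over empty vector by wild type's, and rank the candidates.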